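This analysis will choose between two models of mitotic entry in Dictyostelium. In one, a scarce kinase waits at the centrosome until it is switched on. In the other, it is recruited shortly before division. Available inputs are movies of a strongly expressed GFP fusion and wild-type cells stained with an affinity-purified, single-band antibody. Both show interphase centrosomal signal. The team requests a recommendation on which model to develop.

Interphase signal can arise from true residence, surplus fusion protein, or antibody binding to a similarly sized permanent component. Since both inputs could mislead in the same direction, their agreement cannot select a model.

We will first tag the endogenous gene with mNeonGreen, doubling the tag if necessary while leaving expression unchanged. We will film verified, healthy cells with red tubulin and time arrival against interphase microtubule breakdown. Continuous signal will support residence, whereas late appearance will support recruitment without excluding a faint resident pool. Neither outcome will date activation.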